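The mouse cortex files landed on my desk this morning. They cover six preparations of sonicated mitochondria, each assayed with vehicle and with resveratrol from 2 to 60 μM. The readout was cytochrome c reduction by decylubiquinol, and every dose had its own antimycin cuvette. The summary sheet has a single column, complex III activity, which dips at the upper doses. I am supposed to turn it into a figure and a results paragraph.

I need the raw slopes before I write anything. Resveratrol is redox-active, and subtraction only works if background electron transfer is equally fast with the enzyme running and blocked. Giving each dose its own blank does not guarantee that. This dip could come entirely from faster antimycin cuvettes.

I will recover the total (T) and insensitive (B) rates and put them beside S = T − B in the main figure, on one absolute scale. Within each preparation I will subtract the vehicle values, then put confidence intervals on each term of ΔS = ΔT − ΔB.

If T dropped and B held, I have support for inhibition. If B climbed and T held, with a narrow interval, I will write that the sensitive rate fell because the insensitive rate rose. If both moved, both may contribute.

A higher B also calls for mitochondria-free runs with each substrate and the pair. Any claim about catalysis should wait for respirometry. Evidence on the mechanism and threshold is thin, so our own dose series must show where trouble starts.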